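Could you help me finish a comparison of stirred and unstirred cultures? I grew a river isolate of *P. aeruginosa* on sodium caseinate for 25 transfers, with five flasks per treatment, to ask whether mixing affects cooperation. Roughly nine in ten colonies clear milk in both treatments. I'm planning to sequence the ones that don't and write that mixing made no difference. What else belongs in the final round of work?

Put your effort into the colonies that clear milk, because equal halo counts can conceal unequal cooperation. Cells that lose RpoS retain the halo but rely on others for PaAP, a secreted aminopeptidase needed on casein. Allow for up to roughly a quarter of a flask being misclassified.

First, prepare plates of M9 lacking ammonium, with 0.5% sodium pyruvate plus 0.5% N-acetyl-L-glutamate (NAG) to supply all the nitrogen. After 24 hours at 37°C, your ancestor should grow and an rpoS mutant in that background should not. Establish this before proceeding, since NAG is an indirect marker backed only by limited PAO1 work.

Next, put all your isolates on those plates. Add halo formers with little or no growth to your suspected cheaters.

Then examine representatives from every group, including those passing both plates. Measure 24-hour casein growth alone and, using marked cells, at 1:99 with a cooperator. A cheater struggles alone but increases its share in company. Extend your sequencing to halo formers, covering rpoS, lasR and psdR, and pair competitors with matching psdR, which affects peptide uptake.

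Finally, compare treatments using each flask's corrected frequency.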